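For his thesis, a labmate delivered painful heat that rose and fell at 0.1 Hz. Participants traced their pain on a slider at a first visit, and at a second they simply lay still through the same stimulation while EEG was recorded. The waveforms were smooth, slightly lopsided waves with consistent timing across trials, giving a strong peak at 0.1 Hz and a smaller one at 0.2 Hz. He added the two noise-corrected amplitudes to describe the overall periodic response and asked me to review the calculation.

I told him to keep the sum. With stimulation this slow, the thing to establish is what people were doing while the EEG ran. If they rate continuously, the cycle of evaluating and moving can put peaks at the harmonics, and adding these overstates the sensory response. One then uses only the fundamental unless the harmonics also appear without rating.

His ratings came from a separate visit. The EEG session was already a no-rating recording, so slider activity cannot have produced its 0.2 Hz peak. The waveforms also show no brief repeating deflections that would need removing. A smooth wave that rises and falls at different speeds naturally has harmonics, and this one belongs in a description of the whole periodic response.

He can go ahead with the usual calculation. Using epochs of complete cycles and his predefined electrodes, he subtracts the neighboring bins' mean amplitude at 0.1 and at 0.2 Hz, adds the two results, and tests the totals against zero across participants. His methods section should state that no ratings were made during recording.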